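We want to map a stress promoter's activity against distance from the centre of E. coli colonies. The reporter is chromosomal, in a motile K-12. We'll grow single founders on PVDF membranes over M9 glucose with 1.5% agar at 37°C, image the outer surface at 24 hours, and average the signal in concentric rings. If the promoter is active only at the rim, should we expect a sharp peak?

Best answer: Ring averaging needs a round object, and you are expecting roundness from a gel that lies one layer away from your cells. A material can stop motion at its own surface while doing little about motion on a covering. If the members of a growing population can roam on that covering, the population needn't advance equally in all directions, and distance from the centre stops corresponding to distance from the edge.

That is what happens with motile K-12 on PVDF. The cells move using their flagella, possibly through a film of moisture, and colonies are visibly asymmetric within 24 hours. One of your rings could cross the rim on one side, the interior on another, and bare membrane elsewhere. Expect a narrow band of expression to come out broader and weaker than it is, and different in each replicate. You might decide that the promoter is hardly localized at all.

The 1.5% agar won't immobilize cells on the membrane, so do it genetically. Put your reporter, and any control reporter, into a ΔfliC parent. Losing flagellin gives reproducible colonies with axial symmetry, and no adhesin deletions are needed. Image a pilot at 24 hours, and draw your rings only once the outlines are circular and the height profiles match along different radii.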